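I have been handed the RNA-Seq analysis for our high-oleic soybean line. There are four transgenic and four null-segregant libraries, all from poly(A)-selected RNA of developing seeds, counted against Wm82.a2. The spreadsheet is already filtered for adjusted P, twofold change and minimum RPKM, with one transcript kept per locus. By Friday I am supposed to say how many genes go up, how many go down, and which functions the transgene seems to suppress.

Before counting, I need to know which rows are really mRNAs. Wm82.a2 calls dozens of ribosomal DNA segments genes. If the transgenic preparations carried less rRNA, those models could drop together, clear every filter, and supply a quarter to a third of my downregulated list. Their descriptions won't reliably identify them, so I'll BLAST the transcripts against nuclear and organellar rRNAs, flagging about 90% identity over 100 bases. I'll tally each direction with and without them, then exclude them, renormalize and retest before assigning functions. Ribosomal protein genes stay, since they make real messages.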